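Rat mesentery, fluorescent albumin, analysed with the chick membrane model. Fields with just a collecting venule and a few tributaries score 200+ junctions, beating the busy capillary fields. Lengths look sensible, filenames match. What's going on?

Most likely the model is breaking the wide venule into a false mesh. If it was trained on brightfield chick membrane, a broad fluorescent lumen with dark blood cells is unfamiliar, and each hole or ragged edge in the mask creates junctions while adding little length.

Overlay the mask and junctions on one bad field, zoom in on the venule and see where the points fall. There should be one centreline, with one marker where each tributary joins.

1. Points inside the venule mean holes or a split lumen. Check whether the model expects dark vessels and invert if so, then try downsampling two to fourfold. Fill holes smaller than the real capillary loops before skeletonising.
2. Points along the wall mean spurs, and clusters at a tributary mean one fork is being counted repeatedly. Smooth the mask, prune terminal branches shorter than the local vessel diameter, and merge clustered junctions.
3. Points outside the wall suggest leaked albumin is being traced, since venules leak most. This should worsen with time after injection, so use early frames and subtract background.

If you have video, averaging a second or so of registered frames smooths out the moving cells. Downsampling can lose capillaries, so you may need to segment large and small vessels separately and combine the masks.

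These fixes may not remove every false junction, so validate against hand counts in about ten fresh fields of both types, marked by one person before seeing the overlay. Then reprocess everything with fixed settings. If the counts still disagree, train Labkit or ilastik on your images, or count manually, which is quick in mesentery.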